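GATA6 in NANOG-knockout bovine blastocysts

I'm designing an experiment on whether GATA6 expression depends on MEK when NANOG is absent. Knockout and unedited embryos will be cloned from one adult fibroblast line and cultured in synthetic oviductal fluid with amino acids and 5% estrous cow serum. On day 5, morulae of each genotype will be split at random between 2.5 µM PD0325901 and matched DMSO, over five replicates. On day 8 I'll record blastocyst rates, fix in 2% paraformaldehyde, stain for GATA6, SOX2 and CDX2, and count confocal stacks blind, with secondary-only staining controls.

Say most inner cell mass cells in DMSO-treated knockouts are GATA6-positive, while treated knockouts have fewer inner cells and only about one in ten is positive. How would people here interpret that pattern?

I would conclude that maintaining a GATA6-positive inner cell population still largely requires MEK activity when NANOG is absent. Removing NANOG is not enough to make GATA6 independent of that pathway.

If MEK supported GATA6 only by suppressing NANOG, the knockouts should remain mostly positive under the inhibitor. Instead, the positive fraction falls from a majority to about 10%, between randomised groups of the same genotype.

The smaller inner cell number might suggest general toxicity, but 2.5 µM is within the range ordinarily used on bovine embryos, which form blastocysts under MEK inhibition. Indiscriminate cell loss would also reduce numbers without so sharply changing the proportion positive. Your treated unedited embryos, blastocyst rates and CDX2 counts would reveal any broad deterioration, so this is no reason to discount the pattern.

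Report both absolute counts and proportions per embryo. Together, they support a NANOG-independent role for MEK in sustaining GATA6-positive cells, through expression, survival or proliferation, and in supporting inner cell mass growth.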